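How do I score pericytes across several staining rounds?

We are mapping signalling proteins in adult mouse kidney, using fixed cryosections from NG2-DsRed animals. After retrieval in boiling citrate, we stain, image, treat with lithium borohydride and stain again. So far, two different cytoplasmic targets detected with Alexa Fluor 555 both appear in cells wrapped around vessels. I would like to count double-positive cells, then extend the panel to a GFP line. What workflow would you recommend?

Hold off counting, because both apparent targets could be DsRed. It overlaps 555 dyes and, like YFP, can remain fluorescent after boiling and borohydride, even where GFP is lost. A cell full of reporter looks just like one with cytoplasmic staining. Signal outside reporter cells may be genuine, given validated antibodies.

Start by finding out what survives. Reports conflict, and qualitative observations in larval zebrafish retina cannot settle what happens in adult kidney. For each line, record an unstained section before and after your full treatment, using your antibody exposure. Treat a non-transgenic littermate section identically, which matters in an organ this autofluorescent.

If any DsRed remains above that background, give it the 555 channel for the entire experiment and use it to identify the cells. Move your targets to far-red in successive rounds, or use non-transgenic kidneys. This change matters most. If your GFP line goes completely dark, its channel is available, and you can recover the reporter with anti-GFP. Save that for the end, as the amplified signal may not come off.

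You also have a second possible source of double positives, because Alexa Fluor 555 itself resists borohydride. Wherever you still use it, try citrate at 60°C for 20–30 minutes. Lithium borohydride at 1–2 mg/ml with 30 minutes of white light should bleach CoraLite dyes and reduce Alexa Fluor 488 and 647. Verify each dye individually, and take a picture before restaining to see what is left.

Run the dimmest targets first and the hardest labels to erase last. If primaries come from one species, restrict secondaries to the opening round and switch to conjugated primaries thereafter. Overlay the rounds using DAPI.

Finally, score a target only when it shows up away from the DsRed channel, or in non-transgenic tissue, and is lost on omitting the primary. Include an NG2-DsRed no-primary slide, since wild-type tissue cannot expose surviving reporter.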